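A fruit fly making firefly luciferase in its clock cells can change how it divides activity between day and night. Producing extra protein possibly strains the cells. A favourite enzyme causing the same shift would look special beside parent flies producing nothing extra.

Gene editing has a similar trap. Parking an editor's DNA-nicking component on a gene can reduce its protein without any edit, for unknown reasons, and an untargeted control misses this. In both cases, simply being there gets mistaken for a particular skill.

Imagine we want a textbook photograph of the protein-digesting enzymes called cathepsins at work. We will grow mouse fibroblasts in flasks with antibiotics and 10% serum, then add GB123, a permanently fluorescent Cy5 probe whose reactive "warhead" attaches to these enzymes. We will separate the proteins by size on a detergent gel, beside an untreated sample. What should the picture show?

Again the comparison is all or nothing, which lets incidental effects pass as specialised ones. The warhead is the skill, like editing or catalysis, while the dye and scaffold are simply there. A caption calling every band an enzyme could overclaim.

What actually appears is something analogy cannot supply. Expect cathepsins at 24–35 kilodaltons, plus strong serum albumin near 66. Albumin labelling needs no warhead and survives the detergent, for reasons still unknown. A quenched probe, dark until activated, shows it only weakly.

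So add a lane with GB125, the inactive amide version, at the same 1 µM for four hours. Expect strong albumin there too. Caption as cathepsins only those bands missing from that lane and suppressed by the inhibitor JPM-OEt.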